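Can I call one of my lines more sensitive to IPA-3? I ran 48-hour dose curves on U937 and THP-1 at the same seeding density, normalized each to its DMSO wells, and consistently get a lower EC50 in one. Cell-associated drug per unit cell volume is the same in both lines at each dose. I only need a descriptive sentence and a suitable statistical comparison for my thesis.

A quick EC50 ranking can mistake poor accumulation for resistance when lines or seeding densities give different internal IPA-3 levels at the same dose. Your lines hold the same amount per volume, so that explanation is excluded and the standard analysis applies. Fit each independent experiment, compare log EC50 values between lines, pairing them if they were run together, and report the EC50 ratio with its confidence interval. If the interval excludes one, go ahead and call the line with the lower value more sensitive to IPA-3 under your conditions. No exposure correction is needed.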